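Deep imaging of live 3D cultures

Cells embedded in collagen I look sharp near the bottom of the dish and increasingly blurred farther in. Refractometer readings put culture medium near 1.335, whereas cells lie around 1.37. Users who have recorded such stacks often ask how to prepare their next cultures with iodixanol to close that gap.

Such blur arises when light crosses mismatched refractive indices. About 22% w/v iodixanol matches cells, but timing matters.

1. Cast without iodixanol, because even 3% can block collagen fibril assembly until it is removed.
2. Incubate at 37°C for 30–60 minutes, then tilt to confirm setting.
3. Soak in isotonic iodixanol medium, allowing about an hour for a 1 mm gel. Exchange it two or three times to offset dilution, and image in it.
4. Try a cell-free gel first, because stability after soaking is unconfirmed.

If premixing is unavoidable, use covalently crosslinked collagen.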